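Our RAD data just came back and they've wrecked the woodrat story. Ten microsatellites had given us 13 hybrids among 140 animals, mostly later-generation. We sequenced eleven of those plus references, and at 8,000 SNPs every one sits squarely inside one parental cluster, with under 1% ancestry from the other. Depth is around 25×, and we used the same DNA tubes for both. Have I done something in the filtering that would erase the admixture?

Probably not. The RAD result is much more likely to be right, and the microsatellite hybrids to be false positives. Ten loci separate later-generation hybrids from pure animals poorly, because a few shared or same-sized alleles can look like foreign ancestry. Miscalling 13 of 140 is quite plausible.

A second backcross should carry about 12.5% from the other species and a third about 6%, both obvious with 8,000 SNPs at 25×. Ordinary filtering would hardly erase that in all eleven while leaving the species distinct.

I'd make three checks before rewriting:

- Make sure the references are pure, ideally from well outside the contact zone, and that the clustering was unsupervised. Admixed references, or candidates labelled as parentals, could hide ancestry.
- Return to the lightly filtered calls, without Hardy-Weinberg or tight heterozygosity filters, and select fixed differences using only the references. Keep sites called in at least 80% of each species and genotypes with ten or more reads. First, second and third backcrosses should be heterozygous at roughly 50%, 25% and 12.5% of those sites. Values near zero settle it, and this is the check to do if you only do one.
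- Simulate pure animals from your parental microsatellite frequencies and run them through the original analysis with the same thresholds. A false hybrid rate near 9% would account for the whole discrepancy.

If the diagnostic sites do show substantial heterozygosity, restore your filters one at a time to find the culprit. Mapping to a Neotoma genome also helps, since real recent introgression forms long blocks while errors are scattered.

Otherwise, report the eleven as showing no evidence of recent admixture, and treat the two unsequenced animals as unconfirmed. Sequence those if either was called an F1, since that call is usually more reliable. You can't exclude rare hybridisation or traces of old gene flow, but two species staying distinct despite the opportunity to interbreed is still a good woodrat story.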